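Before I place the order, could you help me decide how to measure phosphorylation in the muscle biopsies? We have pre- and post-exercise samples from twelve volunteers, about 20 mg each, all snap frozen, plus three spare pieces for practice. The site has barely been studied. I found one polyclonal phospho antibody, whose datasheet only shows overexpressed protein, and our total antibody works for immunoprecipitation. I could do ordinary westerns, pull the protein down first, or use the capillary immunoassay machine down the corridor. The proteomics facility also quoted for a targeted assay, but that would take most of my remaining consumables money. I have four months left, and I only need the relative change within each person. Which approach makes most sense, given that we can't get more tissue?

I'd order the antibody and plan on immunoprecipitating first, with a three-week pilot before touching the study samples. The pull-down enriches your protein and removes most of what an unproven polyclonal might cross-react with. Keep the remaining money for mass spec, and ask the facility now about lead time and whether your site gives a usable peptide.

Expect roughly 1 to 2 mg of soluble protein from 20 mg of wet muscle. Pulverise one spare frozen, homogenise in about 300 µl of cold IP buffer with protease and phosphatase inhibitors, and aliquot. Most sites tolerate boiling in SDS, but the odd one may lose its signal, so first blot a little lysate heated and unheated and use whichever works better throughout. Compare 30 µg of straight lysate with pull-downs from 300 µg, using about 2 µg of antibody. Include an IgG control and washed beads incubated with and without lambda phosphatase. You want a band of the right size that disappears with phosphatase and scales with input. If you can get wild-type and alanine mutant constructs, they are the best test of site specificity. Resting spares may have little phosphorylation, so include a positive control, such as the datasheet's overexpression condition.

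If the straight lysate gives a clean band that disappears after immunodepleting your protein, ordinary westerns will do and add less variability. The capillary machine is worthwhile only if that passes and material is tight, since it won't fix poor specificity. If nothing is convincing by week three, pay for the targeted assay, piloted on a spare. Heavy peptides can take over a month, so go straight there if the facility needs three months overall.

For the real samples, process each person's pair together and run them in adjacent lanes. Measure phospho and total from the same eluate, using a conformation-specific secondary if your protein runs near the 50 kDa heavy chain, and analyse the log ratios with a paired test. Above all, split each biopsy while frozen and keep half at -80°C, so a failed blot still leaves you enough for another route.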